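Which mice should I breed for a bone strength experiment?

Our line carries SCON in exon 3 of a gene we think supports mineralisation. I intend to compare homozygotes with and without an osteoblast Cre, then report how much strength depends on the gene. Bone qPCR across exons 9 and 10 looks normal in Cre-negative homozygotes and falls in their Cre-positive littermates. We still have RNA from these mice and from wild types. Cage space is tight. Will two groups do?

Best answer: Keep a wild-type group until you know that your Cre-negative mice make a normal amount of intact message. SCON divides exon 3 into a front piece, A, and a back piece, B. Its donor can join exon 4 directly, removing B from some transcripts without Cre and, where a locus is affected, from essentially all after Cre. Those transcripts still contain exons 9 and 10. Your controls could therefore be partly impaired, making the gene's contribution look too small.

Use your stored RNA before setting up matings.

1. Count the bases in B. The number should not be divisible by three, and joining A to exon 4 should produce an early stop. An in-frame skip could preserve function and calls for another insertion site. Splice prediction scores cannot clear the allele.
2. Run RT-PCR on all three genotypes from exon 2 to several downstream exons. Skipping subtracts B from the wild-type length. Retention adds 189 bases before Cre or 55 afterwards, and can coexist with skipping.
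3. Sequence weak bands as well as strong ones. Extra bands also found in wild type are probably native isoforms.
4. Look for rare retention with a cassette primer, including a synthetic positive template and reactions without reverse transcriptase. A product connecting the cassette only to B might be excised RNA.
5. Most importantly, run qPCR across the B to exon 4 junction beside your existing assay. Subtract reference Ct from target Ct, then subtract the wild-type mean of that difference to get ΔΔCt. Percent of wild type is 100 × 2^(−ΔΔCt).

If the B junction reads lower before Cre, breed all three groups. Check the knockout in purified osteoblasts, ideally at protein level too, since bone includes unrecombined cells. Some labs find that such insertions behave normally, and nobody knows how common skipping is, so test your line before deciding.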